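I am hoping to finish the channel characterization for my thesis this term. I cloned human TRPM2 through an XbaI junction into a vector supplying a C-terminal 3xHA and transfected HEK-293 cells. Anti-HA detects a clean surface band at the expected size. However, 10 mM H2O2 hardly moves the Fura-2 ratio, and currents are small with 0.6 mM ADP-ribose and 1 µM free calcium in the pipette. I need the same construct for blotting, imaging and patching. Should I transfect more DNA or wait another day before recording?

Cut the tag down to a single HA by placing a stop codon immediately after the first repeat. Human TRPM2 tolerates three C-terminal copies very poorly: expect almost no peroxide response and much smaller ADP-ribose currents. With one copy, most function returns.

More DNA or more time is unlikely to solve this. Your protein is already at the surface, and your stimuli are already strong. The tag probably disturbs the neighboring NUDT9H domain, which the human channel needs to open, although whether length, charge or conformation is responsible is unknown.

Here is the order I would work in.

1. Introduce the stop by site-directed mutagenesis, keeping your short XbaI junction. If you prefer recloning, encode one HA and a stop in the reverse primer, ahead of the cloning site. Do not count on a flexible linker, which is untested.
2. Sequence the construct. Check that the channel runs in frame into one complete HA and that all other repeats are beyond the stop.
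3. Prepare single-HA, untagged and mock transfections together. Include your present plasmid to see directly how much the change helps.
4. Load with Fura-2 and apply 10 mM H2O2 under identical conditions. Look for a clear rise over mock that approaches the untagged response.
5. Patch each group with 0.2 and 0.6 mM ADP-ribose, always at 1 µM free calcium. Divide each peak current by that cell's capacitance. The shortened construct should give robust currents even at the lower concentration.
6. Redo the biotinylation, because a good triple-HA band does not guarantee detection with one copy. If it is faint, improve the blotting conditions or load more protein, and leave the tag short.

The evidence for recovery comes from imaging and only limited electrophysiology. Let your own untagged comparison determine how close to wild type you say the construct is in your thesis.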